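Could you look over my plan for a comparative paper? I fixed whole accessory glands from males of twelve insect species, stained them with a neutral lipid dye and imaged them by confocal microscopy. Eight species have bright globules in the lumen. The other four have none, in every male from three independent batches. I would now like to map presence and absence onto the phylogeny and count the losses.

Code those four as unknown for now. A fixed gland wall can exclude dye in one species while its relatives stain well, and every replicate repeats that barrier.

Puncture further glands, restain them and image near the opening, confirming that the contents remain. Open a positive species alongside to check that globules survive handling. Also examine the lumen by differential interference contrast (DIC) and try a chemically different dye.

Luminal structures that stain for neutral lipid mean present. Score absent only when exposed contents stay negative with both dyes and DIC shows no comparable globules. Conflicting results remain unknown.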